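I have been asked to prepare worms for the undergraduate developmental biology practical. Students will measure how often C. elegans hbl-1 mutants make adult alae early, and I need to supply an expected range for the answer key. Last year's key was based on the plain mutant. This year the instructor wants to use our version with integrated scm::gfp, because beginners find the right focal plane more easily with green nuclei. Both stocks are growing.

Can I reuse the old range? Only if the green strain behaves like the plain one. This same array can take a lin-42 null from almost always making early alae to almost never doing so. That doesn't establish anything for hbl-1, so I should measure it instead of either copying the range or lowering it. A glance at the green nuclei won't help, since their number can be normal when alae are suppressed.

I'll hatch both stocks onto uncrowded, seeded plates on the same day and watch a few larvae through their molts to fix the stage. Then I'll read the cuticle by DIC at the L3 molt, tallying absent, partial and complete alae. Twenty or so per stock should reveal a collapse. I'll run Fisher's exact test for any alae and again for complete alae. For the key itself, I'll want about 100 if the frequency is near half.

If the stocks disagree, students can count nuclei in the green worms and score alae in the plain ones.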